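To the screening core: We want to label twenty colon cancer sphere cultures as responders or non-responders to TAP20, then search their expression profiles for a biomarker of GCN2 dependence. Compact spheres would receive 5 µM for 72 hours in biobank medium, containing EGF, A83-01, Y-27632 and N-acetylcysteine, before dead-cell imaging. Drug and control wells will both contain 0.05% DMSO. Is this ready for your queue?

Reply: Solvent toxicity is the usual objection, but your DMSO is low and matched in the controls. I'm more concerned that you will classify samples by how readily they die, in a recipe designed to keep them from dying. When the background conditions rescue vulnerable cells, vulnerable and tolerant samples look alike, and any analysis built on their labels inherits the mistake.

Your recipe's rescue agent is Y-27632. It could move true responders into the non-responder group, and you might discard a good biomarker for failing to separate them.

In colon spheres, this supplement can all but eliminate the core death produced by three days of GCN2 inhibition. That rests on limited evidence, and other labs' experience is mixed, so we should check it in your cultures.

Please send enough cells for four arms per patient. After three days of sphere formation, we'll wash and apply vehicle or TAP20, each with and without Y-27632. We'll confirm that withdrawal is tolerated and preserves size and compaction, then score core death against each arm's own vehicle. Rich medium is fine, because the cores develop their own shortages.

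Send TP53 genotypes and a responsive wild-type control too, as mutants may survive regardless. For persistent negatives, we'll verify blockade of starvation-induced ATF4. Until a culture has been tested without Y-27632, enter any negative as "sensitivity undetermined".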